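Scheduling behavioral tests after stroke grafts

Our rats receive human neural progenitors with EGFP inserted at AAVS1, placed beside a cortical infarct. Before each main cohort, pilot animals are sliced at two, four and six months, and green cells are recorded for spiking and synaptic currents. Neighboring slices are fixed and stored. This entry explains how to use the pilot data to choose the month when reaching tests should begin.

Most people would pick the first month when enough green cells show synaptic input. That may delay testing needlessly, because differentiating neurons can silence EGFP, even at AAVS1, leaving immature cells overrepresented. Evidence on the size of this effect is sparse, so check each pilot.

1. Stain stored slices for human nuclear antigen, NeuN and DCX. Select human neurons with EGFP hidden, so that brightness cannot steer you.
2. For each rat, find f, the fraction bright enough to patch. Use native signal calibrated to live slices, since antibodies exaggerate visibility.
3. Compare visibility across maturity and age. Dimmer mature cells indicate skewed recordings.
4. With v as the proportion of visible neurons receiving input, bound the overall proportion between f × v and f × v + 1 − f, before sampling error. This allows for anything the unseen neurons might do.
5. If that range straddles your starting criterion, patch dark cells with a dye fill and confirm that they are human neurons. Darkness alone does not establish maturity.
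6. Schedule testing from the graft-wide estimate, because unseen neurons can also affect behavior.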